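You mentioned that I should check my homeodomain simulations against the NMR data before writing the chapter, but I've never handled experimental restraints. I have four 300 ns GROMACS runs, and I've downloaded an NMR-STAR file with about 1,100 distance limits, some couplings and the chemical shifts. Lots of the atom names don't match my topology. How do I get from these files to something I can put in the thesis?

Back-calculate each observable from your existing trajectories and compare it with experiment. First make the protein whole with gmx trjconv, discard equilibration and take frames every 100 ps or so.

Read the file with PyNMRSTAR and build an explicit name mapping, checking residue numbering first. The usual mismatches are H versus HN, methylenes called HB2/HB3 versus HB1/HB2, and pseudoatoms such as QB or MD, which represent groups of protons. Rows sharing a restraint ID usually form one ambiguous restraint. Make unmatched atoms raise an error, and test your script on the deposited ensemble, which should show almost no violations above 0.5 Å.

Calculate distances with MDAnalysis, average r⁻⁶ over the frames of all four runs together, then take the result to the power −1/6. NOEs are ensemble averages, so scoring runs separately can overstate violations. Sum r⁻⁶ over equivalent or ambiguous protons, unless the original paper used another convention. If the largest violations cluster on one residue, check its name mapping and assignment before blaming the simulation. Calculate couplings per frame with a published Karplus relation and shifts with SPARTA+ or SHIFTX2, then average. Errors around 1 Hz for HN-Hα couplings and 1 ppm for Cα shifts are normal.

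For the thesis, tabulate the percentage of limits exceeded by 0.5 and 1 Å, plus coupling and shift RMSDs, for the pooled runs (your main result), each run and the deposited ensemble. Add per-residue plots, and report long-range NOEs separately because they test helix packing.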